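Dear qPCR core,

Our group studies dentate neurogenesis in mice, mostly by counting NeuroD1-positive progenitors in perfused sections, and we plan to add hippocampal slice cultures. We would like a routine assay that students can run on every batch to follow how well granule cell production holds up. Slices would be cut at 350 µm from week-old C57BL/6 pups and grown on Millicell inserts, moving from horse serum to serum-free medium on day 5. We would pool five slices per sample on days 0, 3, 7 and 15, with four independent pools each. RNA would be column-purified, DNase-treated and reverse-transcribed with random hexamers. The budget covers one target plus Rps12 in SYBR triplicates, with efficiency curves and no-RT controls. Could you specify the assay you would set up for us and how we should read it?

The natural target would be Neurod1, since it matches your histology, so let's ask which cells would put that RNA in our tube. In sections, you select strongly stained nuclei in the right location. Homogenising whole slices discards both distinctions. Neurod1 transcripts also occur in differentiated granule cells and pyramidal neurons, which greatly outnumber progenitors. The signal could therefore hold steady while production collapses, or fall because existing neurons die.

Would another familiar marker do better? Prox1 persists in mature granule cells, so it mostly reports the accumulated population. Dcx is widespread in young neurons at this age and would fall as they mature. Mki67 would include the glia that divide after slicing. Eomes, which encodes Tbr2, is closer to what we need, because it is expressed briefly in intermediate progenitors and switched off as their daughters mature. Cajal-Retzius cells may contribute some signal, and progenitors can die before becoming neurons, so it remains a proxy.

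Now we take that RNA through to the ratio. Eomes will become scarce, but five pooled slices should probably supply enough, and the efficiency curves will show our quantifiable range. Rps12 pseudogenes could contribute genomic signal, which DNase and no-RT controls already address. Rps12 also comes from every cell, so glial growth can lower the ratio and neuronal death can raise it. Some decline is expected with development, and the interval from day 3 to day 7 mixes ageing with serum withdrawal.

We would set up an exon-spanning Eomes assay normalised to Rps12, keeping your sampling scheme. Read it as relative neurogenic progenitor abundance, expressed against day 0 and compared with good batches at the same age, and report late signals outside the curve as unquantifiable. As one precaution, check it once against EdU-labelled, Prox1-positive cell counts in sister slices before students rely on it. I am fairly confident that Neurod1 risks false reassurance, and moderately confident that Eomes will track production well enough.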